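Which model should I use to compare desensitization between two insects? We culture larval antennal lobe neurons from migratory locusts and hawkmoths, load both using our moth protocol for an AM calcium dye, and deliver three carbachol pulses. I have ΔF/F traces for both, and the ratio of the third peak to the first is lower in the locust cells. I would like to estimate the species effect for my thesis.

Hold off on the model until you have validated one indicator in both species. Cultured locust neurons rapidly sequester and extrude several common AM dyes. The resulting loss of signal can resemble both desensitization and a species difference, and baseline correction will not undo it.

1. Try Cal-520 AM first. Wash the locust cells for 10 minutes in L15 containing 10 mM HEPES at pH 7.3, then incubate with 8 µM dye in that medium for 90 minutes at 30 °C.

2. Follow it and your moth dye through a whole session in each species. Fluorescence should stay diffuse and level. Bright specks suggest trapping, while dimming in fields you have not illuminated suggests dye loss.

3. Challenge separate dishes early or late with 5 µM calcimycin. This is the decisive check, because an ionophore needs no receptors. A poor response implicates the dye. If only the late response is poor, shorten the session or revise the loading.

4. Record with continuous perfusion and dim light, starting with 500 ms exposures every 2 seconds at 475 nm and 4 × 4 binning.

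5. Collect 10 minutes of baseline to reveal spontaneous transients. Give 10 µM carbachol for 1 minute per pulse, with 9 minutes of washout. Carbachol resists the acetylcholinesterase on most of these locust cells. Check for return to baseline and similar peaks in well-spaced control pulses.

6. Finish with calcimycin. Subtract background framewise and compute ΔF/F = (F − F₀)/F₀, using the pretreatment baseline as F₀. Score responses as 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Scores above about 110% may mean damage, though they should not be dropped automatically in potentiation experiments.

Then model the peak ratios with species as a fixed effect and culture as a random effect. Loss rates are unknown and the failures come from one laboratory, so your present dye may pass. If no bulk loading works, inject the indicator.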